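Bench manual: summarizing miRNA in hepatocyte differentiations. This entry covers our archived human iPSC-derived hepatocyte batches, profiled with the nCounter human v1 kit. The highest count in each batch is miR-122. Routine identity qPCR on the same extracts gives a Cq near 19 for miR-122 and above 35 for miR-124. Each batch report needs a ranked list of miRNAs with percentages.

1. **Keep the counts as measured.** Shares are distorted when an abundant species goes uncounted, as can happen to miR-124 in neurons on v1. Here qPCR shows that miR-124 is scarce, and the expected liver miRNA is detected, so nothing needs replacing.

2. **Drop background-level probes and normalize to the positive controls.** This limits noise and technical differences between lanes.

3. **Divide each count by its batch's miRNA total, then rank.** Report these as percentages of detected counts, since that is what the panel measures.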